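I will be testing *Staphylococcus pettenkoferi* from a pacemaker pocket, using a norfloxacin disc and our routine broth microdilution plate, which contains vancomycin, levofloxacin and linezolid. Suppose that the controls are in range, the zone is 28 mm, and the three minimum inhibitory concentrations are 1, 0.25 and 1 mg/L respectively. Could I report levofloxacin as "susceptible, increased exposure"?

This resembles cases where an expectation from other organisms replaces a measurement and brings their typical values with it. In digital PCR, for example, borrowed replication speeds can make one insert in a slow-growing bacterium look duplicated, probably because its own replication is slower. In your species, zones usually run near 36 mm, which is probably why resistant isolates at 22–25 mm can clear the genus-wide 17 mm screen.

That error, however, requires the levofloxacin result to be inferred from the disc. Your plate measures levofloxacin itself, so the smallish zone carries none of the weight. A value of 0.25 mg/L lies within the EUCAST range of above 0.001 up to 1 mg/L. Report "susceptible, increased exposure" in the ordinary way, with no further testing.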